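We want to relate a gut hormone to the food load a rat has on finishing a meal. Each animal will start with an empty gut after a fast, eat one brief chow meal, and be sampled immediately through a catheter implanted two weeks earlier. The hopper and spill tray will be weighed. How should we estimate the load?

Many would worry about needle stress affecting the hormone, but your catheter avoids a needle at sampling.

The question is whether the latest addition can stand for a running total. Using it that way sets the starting amount to zero, and any real remainder is then misattributed to the addition. In freely feeding rats, this makes meal size a poor guide to fullness and inflates the apparent effect of small meals. Satiety studies therefore carry earlier meals forward with square-root emptying, and regress intervals on the resulting fullness.

That error requires earlier food to be present, and your rats start empty. Zero is the correct starting value, and the reconstruction would simply return the meal's weight.

Use grams eaten. Subtract the spillage from the hopper's weight loss, and plot each rat's hormone concentration against that figure.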